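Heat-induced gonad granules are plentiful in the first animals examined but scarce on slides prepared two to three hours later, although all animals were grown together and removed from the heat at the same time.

The granules are most likely dissolving while the worms wait. Heat-induced granules are reversible, and two to three hours at room temperature is enough for substantial recovery.

The simplest fix is to stagger the heating. Start separate plates 15 to 20 minutes apart, and image each within a set window, such as ten minutes after removal. If everything must be heated together, fix all the animals immediately, having checked that your fixation preserves the granules. Avoid holding worms on ice or leaving them in the heat, since both change the stress.

You can confirm the cause in one session:

1. Heat one batch and mount fresh animals at 0, 30, 60, 120 and 180 minutes, keeping imaging settings constant. A steady decline supports recovery and shows how long your scoring window is.
2. Heat a second plate to finish just before the last time point, and mount it with the same materials. Plentiful granules rule out a problem with the later slides or microscope.
3. If those freshly heated worms also look poor, make new pads and anaesthetic, and check the illumination.

For existing data, compare only animals scored at similar delays, because a genotype always examined last could look falsely defective. From now on, record the minutes since heating for each slide and rotate the order of groups.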